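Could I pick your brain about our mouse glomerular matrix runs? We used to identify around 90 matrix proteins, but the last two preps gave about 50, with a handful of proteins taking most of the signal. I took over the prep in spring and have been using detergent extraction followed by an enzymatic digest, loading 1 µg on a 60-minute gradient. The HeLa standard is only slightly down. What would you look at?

My best bet is the prep, since HeLa has barely changed. See which proteins dominate, then compare your steps with your predecessor's.

- If they're collagen IV, laminins and nidogen, extraction may be stripping loosely bound proteins. Shorten it and analyze the saved supernatants.
- If they're actin, histones or added enzyme, improve washing, add nuclease or reduce the enzyme.
- If missed cleavages are up or a pellet remains, digestion is incomplete. Reduce and alkylate in 8 M urea, dilute below 2 M, and use Lys-C and fresh trypsin.

The quickest test is to run an old good digest beside a new one with identical search settings, confirming the load by peptide assay. If both give about 50, check the column and search. Otherwise, split one glomerular batch between the old protocol and yours.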